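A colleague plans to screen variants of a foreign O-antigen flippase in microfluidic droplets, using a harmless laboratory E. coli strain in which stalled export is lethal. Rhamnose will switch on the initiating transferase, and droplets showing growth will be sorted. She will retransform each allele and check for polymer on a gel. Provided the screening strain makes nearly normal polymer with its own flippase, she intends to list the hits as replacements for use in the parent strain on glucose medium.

The plan needs one more stage. Nearly normal output with the native flippase does not show how a weak variant will cope in the parent, and retransformation merely repeats the screening conditions. Most Cps23BJ variants that pass such checks with induced entry in serotype 2 pneumococcus cannot sustain growth with native entry. Her losses may differ, but sorting droplets leaves the same gap as picking colonies.

She should add an inducible native flippase to the parent, leaving the transferase under its own control. With that copy expressed, she can exchange each hit into the native flippase locus. She should then plate dilution spots on the glucose medium with and without inducer, including native and unmutated foreign flippase controls. Strains that grow uninduced need the extra copy deleted, in case it leaks, followed by another growth test and gel.

Approve the screen with this addition, and reserve the word "replacement" for alleles that pass after the deletion.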